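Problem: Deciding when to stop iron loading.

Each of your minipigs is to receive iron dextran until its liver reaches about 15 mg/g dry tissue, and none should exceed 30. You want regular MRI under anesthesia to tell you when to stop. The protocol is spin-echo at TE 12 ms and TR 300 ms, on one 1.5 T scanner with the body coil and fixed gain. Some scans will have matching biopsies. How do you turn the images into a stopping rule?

The customary approach divides liver signal by muscle signal to cancel scanner scaling, but at these settings that weakens the calibration behind your rule. In minipigs with up to 34 mg/g, on at least one 1.5 T scanner, the division lowers R² against biopsy by about 0.2 at TR 300 ms. A looser calibration makes it easier to stop dosing too early or too late.

Solution: Take the mean signal, S, from a 10 × 10 mm region of uniform liver, clear of vessels and artifacts. Fit ln(biopsy iron) = a + bS. Your target then corresponds to S = (ln 15 − a)/b. This cutoff belongs to your scanner, coil and gain, so scan a phantom at each visit to catch drift.

To confirm the choice, also fit the liver/paraspinal muscle ratio on paired data from several sessions, predicting each pig from the others. Return to the ratio if it predicts at least as well, or if both tissues shift together between sessions. Otherwise, stop loading each pig when its undivided liver signal falls to the cutoff.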